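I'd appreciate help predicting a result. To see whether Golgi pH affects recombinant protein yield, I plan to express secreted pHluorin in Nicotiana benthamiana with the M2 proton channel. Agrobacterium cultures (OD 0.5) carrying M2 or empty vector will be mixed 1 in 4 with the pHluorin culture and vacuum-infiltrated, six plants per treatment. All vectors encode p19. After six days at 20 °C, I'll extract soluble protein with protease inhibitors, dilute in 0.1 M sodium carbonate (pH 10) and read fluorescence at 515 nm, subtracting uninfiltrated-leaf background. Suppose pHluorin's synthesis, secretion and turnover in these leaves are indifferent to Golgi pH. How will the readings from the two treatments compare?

The two treatments should give about the same fluorescence, both well above uninfiltrated leaf, with an M2 to empty vector ratio near one and the usual scatter between plants.

M2 lets protons leak out of the Golgi and raises its pH. If pHluorin's synthesis, secretion and turnover are indifferent to that, the same amount should accumulate over six days. Its fluorescence does depend on pH, but that response is rapid and reversible. Once both extracts are diluted in 0.1 M carbonate, the protein is at pH 10 whatever it experienced in the leaf, so the signal at 515 nm reports how much folded pHluorin you recovered.

Could making an extra membrane protein lower the yield by itself? M2 would have to take a substantial share of the cells' expression capacity or damage the tissue. It is only 97 residues long and is delivered by the minority of the inoculum, so any competition is likely to be small beside the variation among six plants, and nothing you describe suggests tissue damage. The larger influences on transient expression are matched: both mixtures dilute the pHluorin culture equally, carry the same bacterial load and supply p19.

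Per gram of leaf, then, expect overlapping readings from the two groups, even if M2 is raising Golgi pH exactly as intended.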